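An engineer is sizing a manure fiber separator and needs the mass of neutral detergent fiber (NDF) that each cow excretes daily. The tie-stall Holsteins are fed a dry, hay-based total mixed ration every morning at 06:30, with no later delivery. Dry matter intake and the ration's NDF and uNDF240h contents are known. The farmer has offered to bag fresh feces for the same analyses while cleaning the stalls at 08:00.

Indigestible uNDF240h eaten must equal that excreted. Therefore, on a dry basis:

Daily fecal NDF = uNDF240h intake × (fecal NDF / fecal uNDF240h)

That ratio must represent the whole day. Its denominator tends to dip 0–4 hours after feeding and crest near 12, while its numerator varies proportionally less. An 08:00 sample therefore understates digestion and inflates the separator's load.

Collect for three days at 14:30 (hour 8), or average 18:30 and 06:30 (hours 12 and 24). Evidence for these times is slim, so check against round-the-clock composites.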